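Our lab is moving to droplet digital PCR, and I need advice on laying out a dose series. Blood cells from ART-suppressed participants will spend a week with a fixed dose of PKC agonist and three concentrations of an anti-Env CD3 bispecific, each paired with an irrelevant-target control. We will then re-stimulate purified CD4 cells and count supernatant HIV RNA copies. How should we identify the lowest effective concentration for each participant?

Reserve cells from each participant for two more pretreatments, vehicle (V) and agonist without antibody (A). In some people the agonist alone reduces later RNA output, which could flatten the curve for a good bispecific. Neither paired controls nor more precise counting will reveal that cause.

Culture everything in replicate with antiretrovirals, and give equal viable CD4 numbers the same three-day re-stimulation. Decide beforehand how far A/V must fall to exceed variation between cultures, and flag participants accordingly.

At each concentration, compare the control (C) with A to detect target-independent effects, and confirm that C yields enough copies to quantify a further decline. Express the active arm (T) as 100 × (1 − T/C), using culture medians and a rank test.

If a flagged participant's curve is flat, record the effective concentration as undetermined. That curve does not show resistance or a need for higher doses. Display everyone's curves, overall and by flag, and enroll extra participants. How often this happens is poorly established, so track A/V as samples arrive.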